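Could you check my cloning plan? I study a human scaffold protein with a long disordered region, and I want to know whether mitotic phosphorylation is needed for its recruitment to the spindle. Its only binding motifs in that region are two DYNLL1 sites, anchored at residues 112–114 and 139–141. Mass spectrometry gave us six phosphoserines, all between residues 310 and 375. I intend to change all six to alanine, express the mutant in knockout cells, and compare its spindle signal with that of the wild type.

Go ahead and make the six changes in one construct.

Alanine substitutions can mislead when they fall within the stretch that a partner holds. DYNLL1 grips roughly eight residues, mostly extending upstream from its three-residue anchor, so even a change five residues before the anchor can weaken binding, and small losses at two motifs can add up. Sites in such positions have to be kept out of the main mutant and tested separately.

Your nearest site is about 170 residues beyond the second anchor, and the region has no other binding motifs. None of your sites needs protecting, so you need no extra constructs on that account.

Sequence the mutant, express it and the wild type at matched levels, and confirm that both are full length. Include empty vector to define background, then measure spindle signal relative to cytoplasm at the same mitotic stage. Normal recruitment means that the six sites are dispensable for this readout. Reduced recruitment supports a role for them, which you can follow up as usual by inhibiting the kinase and mutating smaller groups.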